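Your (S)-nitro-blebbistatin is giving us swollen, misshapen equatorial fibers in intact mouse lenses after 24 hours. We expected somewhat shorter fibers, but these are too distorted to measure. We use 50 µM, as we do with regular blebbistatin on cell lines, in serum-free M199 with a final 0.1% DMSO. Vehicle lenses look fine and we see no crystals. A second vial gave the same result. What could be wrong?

My best bet is that 50 µM is too much for intact lenses over 24 hours. Nitro-blebbistatin has a narrow window here, so try 40 µM, which should shorten fibers without distorting them. Doses transfer poorly between blebbistatins, and from cell lines, where serum binds some of the drug and exposures are usually shorter. Two matching vials and healthy controls make a bad vial or the DMSO unlikely.

I'd consider these causes, in order:

1. The exposure is toxic. Injured fibers lose volume control and swell. The cutoff may differ in your medium, so try 10, 25, 40 and 50 µM for 6 and 24 hours, holding DMSO at 0.1%, and use the lowest exposure that gives measurable shortening. If lenses are scarce, start with 25 and 40 µM for 24 hours. Shorter fibers with apically displaced nuclei indicate that the drug is working.

2. Myosin II inhibition itself is distorting the fibers. Prolonged loss of contractility could disrupt their shape and packing. An earlier endpoint or partial inhibition is the fix here too.

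3. The compound is forming fine aggregates. These are possible without visible crystals, though less likely. Add the stock to warm medium with rapid mixing just before use. Including 0.1% BSA may help, and the 40 µM starting dose assumes it. It lowers free drug, so use it throughout the titration.

If swelling persists, the quickest way to separate these is to run 50 µM inactive (R)-blebbistatin beside regular (S)-blebbistatin and your nitro compound, all protected from light. Swelling with the inactive form points to toxicity or aggregation, while swelling with both active compounds alone points to myosin. If only the nitro compound does it, suspect that derivative. Add propidium iodide before fixation, since widespread nuclear staining indicates membrane damage.

If no dose gives shortening without swelling, switch to the more soluble para-aminoblebbistatin, titrating it separately from 10 to 25 µM. Y-27632 is a useful independent check, although ROCK has targets beyond myosin. Start at 50 µM and stay below 100 µM, where it also distorts fibers.

Pair each treated lens with its fellow eye as the control, and photograph both before fixing. Haze or increased diameter gives you an early warning of injury without spending confocal time.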